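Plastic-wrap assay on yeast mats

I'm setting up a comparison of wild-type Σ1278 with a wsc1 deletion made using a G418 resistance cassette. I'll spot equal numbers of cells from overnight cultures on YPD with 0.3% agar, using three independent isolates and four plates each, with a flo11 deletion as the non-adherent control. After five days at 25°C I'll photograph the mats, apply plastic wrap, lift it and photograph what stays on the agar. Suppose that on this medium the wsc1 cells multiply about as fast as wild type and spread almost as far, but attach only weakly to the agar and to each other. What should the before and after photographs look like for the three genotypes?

The photograph before the lift records spreading and surface architecture, while the one afterwards records which cells were held to the agar and their neighbours firmly enough to resist the wrap. A strain can therefore cover plenty of agar and still leave very little behind.

One concern is that losing a cell wall sensor could slow growth, so that a five-day wsc1 mat looks defective merely because it is immature. That would require a lag large enough to delay formation of the adherent centre. Here the mutant multiplies about as fast as wild type and spreads almost as far, so any lag is too small to explain a major loss of adhesion.

Another is that poorly cohesive cells might separate within the mat, leaving a layer that resembles attachment. Some smear is possible on wet, soft agar, but these cells also hold the agar weakly, so a dense residue is unlikely. The flo11 plates will show how much remains through incomplete transfer alone.

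Before the lift, wild type should be a broad mat with a rough, wrinkled central hub, often with radial spokes, surrounded by a smoother rim. Afterwards, the rim should be largely gone and the hub should remain on the agar. The flo11 control should start as a smaller, smooth colony without a hub or spokes and come away almost completely. The wsc1 mat should start nearly as wide as wild type, but probably smoother, with little or no wrinkled hub, since that structure depends on cells holding together. It too should lift off almost entirely, leaving a faint footprint or at most a small central remnant. Thus wsc1 should resemble wild type in diameter before the lift and flo11 in residue after it.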